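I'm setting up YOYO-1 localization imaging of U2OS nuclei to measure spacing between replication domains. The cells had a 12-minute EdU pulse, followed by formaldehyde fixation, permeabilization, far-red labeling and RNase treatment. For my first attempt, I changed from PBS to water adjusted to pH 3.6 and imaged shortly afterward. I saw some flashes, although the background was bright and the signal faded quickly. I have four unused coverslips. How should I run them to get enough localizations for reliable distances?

Change how quickly you acidify. A sudden drop explains the haze and bleaching, and it probably also shrank your nuclei. Expect a volume loss on the order of 40% within ten minutes, even though fixed cells in water might seem likelier to swell. That estimate comes from just one line, and rescaling may not recover fine structure, so set aside the first distances.

Give the remaining coverslips 12 nM YOYO-1 for 45–60 minutes, wash, and acquire confocal stacks in PBS. Mount and seal them in PBS with 0.5 mg/ml glucose oxidase, 40 µg/ml catalase and 10% glucose, prepared on the spot so it starts near neutral. Allow three to five hours, checking a companion preparation until it nears pH 3.7. Begin acquisition at about 20% of the original brightness, using 1–2 kW/cm² around 490 nm.

Also restack the same nuclei and compare volumes, EdU focus counts and nearest-neighbor distances. Around a tenth of the foci may go undetected, so slightly longer distances alone would not mean swelling.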